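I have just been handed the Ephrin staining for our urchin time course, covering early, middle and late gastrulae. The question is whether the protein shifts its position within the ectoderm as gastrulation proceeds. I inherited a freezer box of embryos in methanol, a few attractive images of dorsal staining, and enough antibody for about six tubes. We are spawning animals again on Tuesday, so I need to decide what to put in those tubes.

I should spend the antibody on Tuesday's embryos, fixing each stage for 20 minutes in PEM fixative. The freezer box is tempting, but it can only tell me which tissue expresses Ephrin. Most of the signal belongs on basal cytonemes, and methanol will have lost those while leaving the dorsal cells looking fine. Switching to formaldehyde in seawater or PBS would repeat the mistake.

I'll start with fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Seawater calcium ties up EGTA, so I'll drain the embryos well, add 20 volumes at room temperature, and wash gently in PBS afterward.

Those amounts are just standard practice, and I can't afford wasted tubes. I'll first stain spares with phalloidin beside a seawater formaldehyde batch, looking for long basal threads and an uncollapsed blastocoel.

At the confocal, I need side views covering at least 15 µm beneath the ectoderm. Ephrin threads should contain actin, and ventral threads should lack Ephrin. Every stage gets identical fixation, or I can't compare their brightness.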